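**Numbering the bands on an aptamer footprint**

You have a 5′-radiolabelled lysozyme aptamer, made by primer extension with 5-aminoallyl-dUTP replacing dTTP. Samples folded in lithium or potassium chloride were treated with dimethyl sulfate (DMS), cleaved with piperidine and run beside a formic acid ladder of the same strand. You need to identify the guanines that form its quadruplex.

**Likely trouble:** Aminoallyl-dU (X) cleaves in both reactions. If you expect a gap there, as for thymine, each X band pushes all higher assignments one purine toward the 3′ end in the ladder, or one guanine in a DMS lane.

**Remedy:**

1. Predict the ladder as A+G+X and the DMS lanes as G+X. Cleavage at residue n leaves n−1 labelled nucleotides.
2. Number from a distinctive cluster, since the shortest fragments may be missing.
3. Call bands strong only in the ladder A. Separate G from X using the known sequence.
4. Subtract background, normalise to total lane signal and calculate 1 − (potassium/lithium) for guanines only. An X scored as G can make a protected tract look exposed.

**Check:** Resolved ladder bands should equal the count of A, G and X. This behaviour rests on limited, qualitative evidence, so judge X intensity on your own gel. If doubt remains, probe a thymine version, which should lack those bands, and compare patterns rather than exact mobilities.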